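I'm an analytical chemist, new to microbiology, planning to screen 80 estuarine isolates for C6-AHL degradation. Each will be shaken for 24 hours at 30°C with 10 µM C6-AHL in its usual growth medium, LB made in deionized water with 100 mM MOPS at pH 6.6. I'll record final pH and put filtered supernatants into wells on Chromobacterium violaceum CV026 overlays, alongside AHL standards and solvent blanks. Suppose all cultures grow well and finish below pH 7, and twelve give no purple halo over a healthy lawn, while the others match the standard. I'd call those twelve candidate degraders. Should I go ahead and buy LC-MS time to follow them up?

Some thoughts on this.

A missing halo means that CV026 made no violacein, so the issue is what besides degradation could cause that. My first thought is alkaline ring opening, because cultures in LB often drift above pH 8 and inactivate AHLs without any enzyme. But you have 100 mM MOPS, start at 6.6 and finish below 7, which makes a substantial alkaline excursion unlikely. The other 68 cultures also match the standard, showing that the compound survives your medium, incubation and filtration.

Could the supernatants simply be killing the reporter? The healthy lawns argue against that. Estuarine isolates made me wonder about salt carried into the wells, but yours grow well in ordinary LB made with deionized water, so there is no seawater to interfere. Sorption to cells is possible, although C6-AHL is a fairly water soluble, short chain molecule, and I wouldn't expect sorption alone to remove nearly all of a 10 µM dose.

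That leaves isolates that secrete something which blocks the reporter's response while leaving your compound intact. Long chain AHLs, for example, can antagonize CV026 without harming its growth, so some of the twelve could be inhibitors. This would matter if you were declaring them proven degraders from the plates. You are only calling them candidates, and measuring the remaining C6-AHL by LC-MS is exactly what separates those explanations. An inhibitor leaves the parent peak in place, whereas a degrader depletes it.

I'm fairly confident that the screen supports the label you have chosen, even if not all twelve hold up. Go ahead and buy the LC-MS time.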